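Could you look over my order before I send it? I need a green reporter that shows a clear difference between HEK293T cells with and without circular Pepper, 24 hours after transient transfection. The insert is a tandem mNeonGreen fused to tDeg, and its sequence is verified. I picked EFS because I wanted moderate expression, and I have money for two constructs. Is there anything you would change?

Order UbC and miniCMV versions instead. Moderate as it sounds, EFS can apparently make this protein faster than cells destroy it, leaving bright controls and only about twofold activation. UbC should give nearer tenfold, while miniCMV tends to fall between them because it supplies less protein for Pepper to rescue. Those expectations rest on little data, so test both at 24 hours with comparable Pepper expression. Calculate mean fluorescence with Pepper over mean fluorescence without it, and take the better ratio, provided the control is nearly dark and the signal is easy to detect.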